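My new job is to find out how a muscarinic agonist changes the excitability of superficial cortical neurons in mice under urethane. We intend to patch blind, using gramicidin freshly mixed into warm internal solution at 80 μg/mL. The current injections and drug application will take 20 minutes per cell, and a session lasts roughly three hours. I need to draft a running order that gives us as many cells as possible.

Most people would ask about washing out the second messengers, but gramicidin pores pass only small monovalent cations, so those stay in the cell.

The part of my running order with no fixed length is the wait for electrical access. Whenever a step can either finish or stall indefinitely, its time limit sets the price of each failure. That limit should reflect how long successes take under the actual conditions, because any time beyond that is paid for and seldom returns anything.

My instinct would be to write in 30–60 minutes, as for slices. Yet with this mixture in living cortex, good patches drop from around a gigaohm to roughly 50 MΩ series resistance within about 10 minutes. Those still above 100 MΩ by then reportedly never become usable. I'd be wasting 20–50 minutes per failed cell, enough for at least one whole drug protocol. I don't know why perforation is so quick here, and the cutoff comes from limited experience, so I'll keep plots of my first attempts.

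The running order will be to warm the internal solution to 37 °C, add gramicidin, vortex for 40 seconds, sonicate for 20, and back-fill. From the moment of sealing, I'll check resistance every minute with −10 mV steps. A plateau below 100 MΩ starts the baseline. Anything higher at 10 minutes means a new pipette and a new cell, even if it is still creeping down.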